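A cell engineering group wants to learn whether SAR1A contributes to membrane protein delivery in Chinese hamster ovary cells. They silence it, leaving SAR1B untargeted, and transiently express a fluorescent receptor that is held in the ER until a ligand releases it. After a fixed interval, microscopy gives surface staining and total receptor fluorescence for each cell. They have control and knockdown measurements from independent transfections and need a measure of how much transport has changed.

The natural first move is to select cells of moderate brightness and compare average transport. A simple model shows why this can miss the effect.

Let a cell contain cargo L. With spare capacity, it delivers a fraction f during the assay, but it can never deliver more than an amount C. Surface cargo is then min(fL, C), and transport is T = min(f, C/L).

Suppose knockdown lowers capacity to aC, where a is the share the remaining paralog supplies. When fL is below aC, both conditions give T = f, and their ratio is 1. When fL exceeds C, the ratio is a. The information about lost capacity therefore lies in heavily loaded cells. Excluding them removes it, and pooling buries it under the modest expressers.

The procedure follows from this.

1. Keep all healthy, cargo-positive cells, even surface-negative ones and those on the plateau. Use unsaturated exposures and titrated antibody to exclude a technical ceiling.
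2. Estimate T as surface over total fluorescence, each corrected for background.
3. Set low, medium and high boundaries beforehand, shared across conditions within each replicate. Try the control's upper fifth as high, and seek at least 50 to 100 cells per class, condition and replicate.
4. For each class and replicate, find R = median knockdown T / median control T. Percentage inhibition equals 100 × (1 − R).
5. Present every class, designating high as primary in advance. Test both log R and log R(high) − log R(low) against zero across replicates.

Compensation is an assumption here, so check whether plots of T against L actually diverge. Confirm comparable expression within classes and stability under other cutoffs. Collect more bright cells if they are rare, and silence both paralogs as a positive control. A defect confined to high loads does not establish one for native proteins.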